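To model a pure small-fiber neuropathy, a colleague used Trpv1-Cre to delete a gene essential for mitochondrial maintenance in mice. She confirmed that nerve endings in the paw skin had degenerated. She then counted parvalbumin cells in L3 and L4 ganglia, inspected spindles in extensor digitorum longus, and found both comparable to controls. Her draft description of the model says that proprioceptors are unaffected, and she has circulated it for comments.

Both of her proprioceptor samples mainly represent the limb, whereas the proprioceptors this driver reaches serve the back. They express Trpv1 embryonically, so they would lose the gene permanently. Back-type cells form only about a tenth of L3-L4 proprioceptors, and their degeneration could vanish in counting noise.

Before claiming sparing, she should compare mutants and littermates for parvalbumin/Runx3 cells at T6-T9, absolute numbers of innervated spindles and tendon organs in erector spinae, and VGLUT1 contacts on median versus lateral column motor neurons. Whether this deletion kills those cells remains open until she looks.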